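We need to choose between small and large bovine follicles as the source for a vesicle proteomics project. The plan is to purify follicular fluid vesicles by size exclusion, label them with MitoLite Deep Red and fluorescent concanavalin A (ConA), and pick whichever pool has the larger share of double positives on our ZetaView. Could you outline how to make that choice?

A ranking based on adding both dyes at once would miss the particles you want, because co-incubation leaves these vesicles with almost no MitoLite signal.

Give 10 µL of vesicles (1 × 10¹⁰/mL) 1 µL of 1:40 MitoLite first. After a provisional hour, add 1 µL of 480 nM ConA without washing. Complete two hours in darkness at room temperature, then dilute to 1 mL with PBS.

Compare each channel with its single stain, expecting about two thirds or more to remain. With retention similar between pools, choose the higher ratio of double positives to scatter counts.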